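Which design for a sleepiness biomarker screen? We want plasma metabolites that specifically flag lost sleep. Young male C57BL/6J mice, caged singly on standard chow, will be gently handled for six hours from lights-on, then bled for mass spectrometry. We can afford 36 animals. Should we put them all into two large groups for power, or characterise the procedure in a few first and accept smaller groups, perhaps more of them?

A marker is specific only if it ignores the other things that accompany your treatment. Enforced waking can shift the balance between food taken in and energy spent, and larger groups simply estimate the combined effect more precisely.

Plasma is very responsive to that balance. If your mice run a deficit, ketones and free fatty acids could top your list, and your sleepiness test might really detect a missed meal. If they overeat, it might detect a recent one.

Both are plausible. These mice can lose around 5% of their weight with chow freely available, but laboratories' results conflict, and consumption may stay level or more than double. Take your second option and find out what yours do.

In the pilot, weigh the food and the spillage. Weigh each mouse at bleeding time on two baseline days, then after treatment.

Where weight drops, equalising intake is insufficient. Add undisturbed mice fasted over the same six hours, with water, adjusting the restriction until the losses match. Record their sleep, as hunger may disturb it. Where eating increases, match intake or withhold food from both groups, and still follow weight for a hidden deficit.

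Bleed all groups at the same hour, before any refeeding, and favour metabolites that set deprived mice apart from every control. A sensible, though unvalidated, follow-up is to see whether they persist when supplemental food prevents the weight loss, against sleeping controls on that diet.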